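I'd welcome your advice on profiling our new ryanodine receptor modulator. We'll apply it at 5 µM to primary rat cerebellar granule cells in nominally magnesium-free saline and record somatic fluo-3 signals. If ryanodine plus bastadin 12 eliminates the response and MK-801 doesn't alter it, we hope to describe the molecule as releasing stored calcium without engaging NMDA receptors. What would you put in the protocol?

I would add ⁴⁵Ca uptake. In granule cells, that exact blocker pattern can coexist with sizeable NMDA receptor-dependent influx, and you need to find out whether it does with your molecule.

1. Choose several concentrations around 5 µM. Preincubate for five minutes with vehicle, MK-801 (0.5 µM), ryanodine (200 µM) plus bastadin 12 (2.5 µM), or both treatments.
2. Verify that MK-801 suppresses the response to 100 µM glutamate, and read baseline-normalized fluorescence at one and five minutes.
3. Where the somatic signal resists MK-801, give wells of four million cells the modulator with 1 µCi ⁴⁵CaCl₂. Stop after ten minutes by washing in ice-cold calcium-free medium with 2 mM EGTA, solubilize in 0.5 M NaOH, and count.
4. Subtract the corresponding vehicle or blocker-only counts. This matters because MK-801 lowers basal uptake and the store blockers raise it.

If MK-801 reduces either evoked signal, include NMDA receptor involvement in the profile. Claim no detectable contribution only at concentrations where it reduces neither.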